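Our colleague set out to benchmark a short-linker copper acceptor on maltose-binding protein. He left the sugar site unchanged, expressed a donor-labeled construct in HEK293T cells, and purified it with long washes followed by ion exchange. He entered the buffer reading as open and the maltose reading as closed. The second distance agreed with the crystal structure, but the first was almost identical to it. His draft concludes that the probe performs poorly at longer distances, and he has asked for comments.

The draft blames the probe without showing that the protein ever opened. Two closed-like readings are what a pocket occupied by a host ligand would produce. Such a ligand appears able to stay with this protein through both of his purification steps, regardless of how quickly maltose dissociates. A spread of distances could shrink the response, but would hardly erase it.

He should rebuild the construct with W340A to loosen binding, then titrate maltose. The mutant's Kd is around 280 µM, so his closed sample needs about 10 mM. That gives an occupancy of 10/(0.28 + 10), or 97%, whereas 1 mM would leave over a fifth of the sites empty. He should add a labeling pair behind the hinge, where closure lowers efficiency, and correct both pairs against protein lacking the acceptor site.

The proposed ligand has never been identified, and support for it is modest, so the revised draft should demonstrate switching directly. Once both pairs respond saturably, in opposite directions and by about the predicted amounts, he can judge the probe.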